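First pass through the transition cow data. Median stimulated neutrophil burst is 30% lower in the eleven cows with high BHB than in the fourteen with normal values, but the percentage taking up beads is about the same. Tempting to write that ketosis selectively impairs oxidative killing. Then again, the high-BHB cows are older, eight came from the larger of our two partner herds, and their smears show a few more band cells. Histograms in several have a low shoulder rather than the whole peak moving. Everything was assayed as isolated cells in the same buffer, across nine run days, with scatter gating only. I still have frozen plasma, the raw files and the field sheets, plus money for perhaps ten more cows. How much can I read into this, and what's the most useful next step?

I can report an association with lower burst, but I haven't measured killing, and age, herd, run day or sample delay could explain it. The shoulder suggests a weakly responding subset, perhaps immature or apoptotic neutrophils or contaminating eosinophils. Reanalysis comes before more cows.

1. I'll gate singlets, exclude autofluorescent eosinophils using unstained controls if available, and compare shoulder size with band counts. A normal main peak would favour altered cell composition.
2. I'll plot burst against continuous BHB, checking time from bleeding to isolation, run day, herd, parity and days in milk one at a time. Bovine neutrophils lose viability and burst within hours even in chilled blood, so longer waits for one herd could mimic ketosis.
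3. I'll measure plasma haptoglobin and NEFA, and check the field sheets for metritis and mastitis.

If the association survives, I'll sample five pairs matched for herd, parity and days in milk, starting isolation within three hours. I'll run each pair together with a granulocyte marker, annexin V, propidium iodide and a bacterial killing assay.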